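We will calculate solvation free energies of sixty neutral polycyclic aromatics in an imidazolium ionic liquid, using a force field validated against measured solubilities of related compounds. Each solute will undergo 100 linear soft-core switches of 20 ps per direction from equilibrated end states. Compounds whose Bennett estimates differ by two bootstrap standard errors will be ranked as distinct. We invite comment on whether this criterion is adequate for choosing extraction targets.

Reviewers commonly question ionic-liquid force fields, but the solubility validation answers that. My concern lies upstream of the statistics, in opening a large hole in a sluggish medium so quickly. A medium driven faster than it can reorganise gives way late, and the nearly reversible trajectories that carry most information are seldom seen. A bootstrap cannot resample what was never observed.

Water is known to linger inside rapidly inserted solutes, and I suspect these ions will as well. Insertion work would then be too high, most of all for the largest aromatics, and your criterion could certify convergence errors as chemical differences.

Please add a pilot of enveloping distribution sampling, keeping the soft-core interactions. With negative s and a moving offset, it strengthens coupling in configurations that have fallen behind, which in water opens cavities earlier and lowers dissipation. Its benefit in an ionic liquid has yet to be established.

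For each pilot solute, record the mean μ and standard deviation σ of ΔU = U_B − U_A at both ends. Specify E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), tuning from α = −10. Account for the offset in the work, and add E(1) to each A-to-B estimate.

Plot ΔU and the nearest solute–ion distance against λ. If the method helps, the gap between directions should be narrower than with linear coupling, and mean dissipation lower. Adopt it in that case, and lengthen the switches until forward and negated backward work overlap before applying your ranking criterion.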